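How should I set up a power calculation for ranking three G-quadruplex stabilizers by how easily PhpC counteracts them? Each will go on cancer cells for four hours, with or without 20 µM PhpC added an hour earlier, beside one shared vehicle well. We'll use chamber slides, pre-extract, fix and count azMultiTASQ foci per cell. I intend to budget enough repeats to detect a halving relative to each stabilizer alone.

Your effect size treats the whole difference between two wells as inhibition. When an inhibitor has its own effect on the measurement, that difference contains a bias, and replication only estimates the biased number more precisely.

For you, foci added by PhpC would offset those it prevents. The halving might never appear, and a weak stabilizer that is fully blocked could look the most resistant, because the added foci loom largest against its modest count.

This is a real risk with azMultiTASQ in pre-extracted cells, where PhpC alone can multiply nuclear counts by about 1.5 and cytoplasmic counts by about 4.5. The effect is unexplained and thinly documented. Put a five-hour PhpC-only well (P) in every repeat, alongside vehicle (V), each ligand (L) and each combination (PL). Define suppression as a reduced rise over that background, R = (PL/P)/(L/V) below one, provided that L/V is clearly above one. Keep the compartments apart, and confirm that PL − P is less than L − V. Since R also depends on each stabilizer's strength, rank them by the fraction of the rise that survives, (PL − P)/(L − V), and base your sample size on how much that varies between independent pilot experiments.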